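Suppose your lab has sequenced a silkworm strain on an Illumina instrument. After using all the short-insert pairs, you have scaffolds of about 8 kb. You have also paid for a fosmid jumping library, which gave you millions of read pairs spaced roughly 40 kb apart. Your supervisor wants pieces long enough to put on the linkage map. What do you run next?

You reach for the jumps, but divide forty by eight first. Each pair lands five scaffolds away. Even with millions of pairs, neighbors can get threaded onto different chains, each leaving holes where the others belong, and your genome swells. So connect the neighbors first. Download an independent assembly of a close, collinear strain. A rough one is fine, because it mostly breaks elsewhere. Wherever unique alignments put your scaffolds side by side, with two pieces of support, adopt that order and orientation, keeping your own bases. Then run the jumps.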